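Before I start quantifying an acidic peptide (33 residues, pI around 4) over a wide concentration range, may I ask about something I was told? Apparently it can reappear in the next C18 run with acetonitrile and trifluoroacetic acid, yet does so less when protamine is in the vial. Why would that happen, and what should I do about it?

The cause hasn't been settled. Protamine could form ion pairs with the peptide, or it could cover sites where the peptide adsorbs, but both are conjectures. What has been described is the pattern: carry-over at higher peptide concentrations, more obvious with little or no protamine, and persisting when the gradient's endpoint is raised from 66.5% to 98% acetonitrile. Relying on more acetonitrile therefore risks inflating your dilute samples.

You can act without knowing the mechanism. Make a blank after each concentrated injection your default. Before exposing the system to protamine, establish a clean baseline and inject your strongest standard, followed by water and then 75 µg/mL protamine by itself. Get both blanks clean and do it again with the standard spiked to that level.

Should the spike reduce clear carry-over to a negligible level or enlarge the standard's peak, without haze or overlap, use it in every standard and sample and check recovery in a real one. Failing that, leave it out, try washing the needle, and run blanks until the peak is gone.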